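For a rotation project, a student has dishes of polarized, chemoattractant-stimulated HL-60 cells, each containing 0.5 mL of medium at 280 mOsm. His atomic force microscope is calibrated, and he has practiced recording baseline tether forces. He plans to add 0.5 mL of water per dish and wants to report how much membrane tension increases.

**1. What should he expect from his plan?**

He will probably detect no increase. Tension does not scale with dilution, and these cells can maintain polarity and a tether force near 38 pN at 140 mOsm. Membrane reservoirs or volume regulation might explain this, but the mechanism is unsettled. At 70 mOsm, he should expect polarity to disappear and force to reach about 55–60 pN.

**2. How should he choose and verify a dose?**

He should test a series, because exceeding the buffering capacity matters most. For starting volume V, initial osmolarity C₀ and target C, he adds V(C₀/C − 1) of water. Here, 0.5, 0.9 and 1.5 mL give 140, 100 and 70 mOsm. Chemoattractant concentration must stay constant.

He images first, treating persistent leading edges as a sign of compensation. He then measures individual cells both before and about five minutes after dilution. He presses a concanavalin A-coated cantilever onto the cell at 100 pN for 5–10 seconds, retracts 10 µm, and holds until the tether breaks. That force step is F.

He discards traces with several steps, which indicate several tethers, and tethers surviving beyond 15 seconds, because actin polymerizes inside them. He calculates apparent tension as T = F²/(8π²B), assuming a fixed bending rigidity B of 2.7 × 10⁻¹⁹ J, and selects the least dilution that reproducibly raises force within cells.

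**3. What else needs checking?**

WAVE2 should leave the membrane, and Akt S473 phosphorylation should increase. Severe dilution has other effects, so he should confirm downstream findings using 40% radial stretch, with cells plated on pre-stretched substrate as controls. Any genotype comparison needs baseline readings, since tensions can converge at 70 mOsm.

Evidence for no change at 140 mOsm is thin and allows small or fleeting increases. Laboratories also disagree, so he should verify the response himself and titrate again whenever stimulation, cell type, medium or timing changes.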